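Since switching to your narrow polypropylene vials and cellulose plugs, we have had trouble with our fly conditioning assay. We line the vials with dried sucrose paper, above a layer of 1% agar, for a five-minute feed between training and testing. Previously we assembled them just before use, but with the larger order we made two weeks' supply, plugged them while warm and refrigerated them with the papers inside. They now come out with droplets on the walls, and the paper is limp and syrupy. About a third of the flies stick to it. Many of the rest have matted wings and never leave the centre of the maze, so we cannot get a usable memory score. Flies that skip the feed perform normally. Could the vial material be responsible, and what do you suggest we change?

The likeliest cause is moisture from the new preparation and storage routine, rather than the polypropylene. Plugging warm vials traps vapour, which condenses in the refrigerator. Dried sucrose also draws water from the humid air above agar until it becomes syrup, which traps flies and mats their wings. Cooling before plugging will reduce the droplets, but the papers will still go sticky if stored with the agar.

We suggest returning to assembly just before use. Let the agar set and cool unplugged under a clean cover for about an hour, then plug, bag and refrigerate the vials without papers. Dry the sucrose papers completely, usually overnight, and keep them in an airtight box with silica gel at room temperature. You can still prepare both in bulk. On the day, allow about an hour for the vials to reach room temperature, wipe away any droplets, and insert the paper within a few minutes of adding flies. Keep it clear of the agar so that it cannot wick up water. It should feel stiff and dry.

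To check the vials themselves, compare freshly assembled new vials with your previous type, if any remain, using one batch of papers and untrained flies. Count stuck flies after five minutes. If both are clean, storage was responsible. If only the new ones give trouble, check whether the narrower bore makes the paper buckle or touch the agar, and trim it or load fewer flies. Flies clinging to dry walls would suggest static, which a damp wipe on the outside usually reduces.

Should the paper still soften, give the feed in an empty, dry vial, since flies can go without water for five minutes, and provide water before and afterwards. If the feed is meant to weaken a sucrose memory, first check that dry vials work as well as your agar housing vials, because the effect depends on the setting and can disappear in maze tubes. Discard the syrupy papers and replace those vials, as sugar will have reached the walls and agar. Before resuming full experiments, run one trained batch alongside a plain-paper control to confirm that both groups leave the maze centre normally.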